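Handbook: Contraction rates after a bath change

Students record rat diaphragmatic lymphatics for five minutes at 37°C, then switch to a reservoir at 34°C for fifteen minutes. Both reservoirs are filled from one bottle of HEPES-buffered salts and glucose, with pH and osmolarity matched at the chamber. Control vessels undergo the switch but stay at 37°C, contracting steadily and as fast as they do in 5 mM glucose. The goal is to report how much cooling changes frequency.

Bath changes can mislead when sorbitol is varied to set osmolarity, because sorbitol itself slows these vessels. Here both reservoirs hold the same solution, with no sugar alcohol, so the ordinary analysis applies.

1. Divide each vessel's frequency after the temperature settles by its baseline, because resting rates differ.
2. Calculate the same ratio for controls at matching times, to capture drift and handling.
3. Report the difference between groups, with a confidence interval, as the effect of cooling. The buffer needs no alteration.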